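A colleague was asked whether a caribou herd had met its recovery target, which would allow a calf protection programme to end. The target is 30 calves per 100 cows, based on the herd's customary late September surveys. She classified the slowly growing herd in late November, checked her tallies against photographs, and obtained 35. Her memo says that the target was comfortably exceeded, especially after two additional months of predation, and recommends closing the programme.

The tallies may be sound, but the recommendation does not yet follow. Photographs verify only the animals that were found. Cows with calves may remain scattered in September and join visible groups afterwards, so the recorded ratio can rise while predators are removing calves.

Her margin is five calves over roughly 60 days. A seasonal rise of just 2.5 per month would consume it, and around ten per month is plausible in a growing herd. Support for that size is geographically narrow, so she should estimate it locally.

She should regress past autumn ratios from growth periods on day of year and year, with a random intercept for herd if she pools herds, after checking that date and year can be separated. The figure to compare with the target is 35 minus 60 times the daily slope. She should calculate it at both confidence limits of the slope and include the flight's sampling error. Unless the resulting range stays above 30, the memo should say that recovery is unconfirmed and request a September survey.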